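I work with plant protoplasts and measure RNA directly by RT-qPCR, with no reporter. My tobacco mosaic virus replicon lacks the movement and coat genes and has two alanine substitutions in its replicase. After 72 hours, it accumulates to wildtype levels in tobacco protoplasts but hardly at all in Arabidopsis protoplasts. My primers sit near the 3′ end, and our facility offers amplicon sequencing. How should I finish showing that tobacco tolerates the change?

A qPCR assay counts every genome that carries its primer sites, whatever has happened at your two codons. Wildtype RNA regenerated by copying errors can take over inside a protoplast, so normal accumulation could conceal a severe defect in tobacco too.

1. Sample both hosts at 4, 12, 24, 48 and 72 hours, alongside wildtype and a polymerase-dead construct. Set aside some transcript.
2. Remove plasmid DNA and confirm its absence with reactions lacking reverse transcriptase.
3. Submit amplicons spanning both codons from the input and all samples clearly above the dead control.
4. Divide wildtype reads by total reads at each edited base, and count partial revertants too. The input gives your baseline.

The trend in tobacco decides the matter. If wildtype gains ground, the substitutions carry a cost there, and your copy numbers overstate mutant fitness. Confirm this with a freshly isolated, sequenced clone, because carryover can mimic reversion.

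If the mutant holds, tile the replicon for second-site changes and compare its early accumulation with wildtype. Finally, check whether wildtype itself amplifies less in Arabidopsis, which could push a general defect below detection.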